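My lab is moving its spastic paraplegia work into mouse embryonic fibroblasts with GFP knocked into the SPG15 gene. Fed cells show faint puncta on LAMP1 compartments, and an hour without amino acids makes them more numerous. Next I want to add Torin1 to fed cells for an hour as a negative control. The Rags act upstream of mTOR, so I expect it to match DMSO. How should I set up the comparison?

Treat Torin1 as an experimental arm that may well fall below DMSO. Inhibiting a downstream kinase can still affect the Rags' other partners, because the kinase docks on the Rags. Amino acid withdrawal removes mTORC1 from lysosomes, while Torin1 strands it there, perhaps denying access to SPG15. In HeLa cells, the drug clears even resting SPG15 puncta within an hour. Your fibroblasts could differ, so a decrease is a prediction to test.

Run DMSO, starvation, 250 nM Torin1 and 200 ng/ml rapamycin side by side for an hour. For each, record the expected kinase activity, Rag state and mTORC1 location, then verify the location by co-staining mTOR and LAMP1.

For your negative control, use RagC knockdown. Boost the GFP with an antibody until fed cells are clearly distinguishable from that floor. Apply a single detection threshold, include empty cells, and express mean puncta per cell relative to the same replicate's DMSO mean.

A drug ratio below one with punctate mTOR would show that the pattern carries over, though it would not prove competition.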